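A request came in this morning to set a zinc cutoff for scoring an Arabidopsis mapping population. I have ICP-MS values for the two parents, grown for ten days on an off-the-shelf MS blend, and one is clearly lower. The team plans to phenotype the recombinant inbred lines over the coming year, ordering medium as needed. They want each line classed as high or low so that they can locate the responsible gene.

Any cutoff assumes that the parental gap will stay put, and that could depend on the blend. Bought MS may include citrate (one product has 50 µM), whereas the standard formulation has none. Citrate can lower iron in seedlings and drive genotypes apart in zinc. A change of product might then erase the trait halfway through mapping. Normalising to a parent on each plate wouldn't recover a difference that is no longer expressed.

So I need a baseline made from individual salts, split into 0, 50 and 100 µM citrate treatments at identical pH. I'll raise both parents on these and on the original blend, taking three or more pools of about 200 seedlings each at exactly ten days. The parental ratios for zinc and iron, with a genotype-by-citrate interaction test, will tell me whether citrate matters here. The existing evidence is too slight to predict that.

If the gap needs citrate, we'll fix its concentration throughout and report that we mapped a conditional trait. I'll derive the cutoff from parents grown on that same medium.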